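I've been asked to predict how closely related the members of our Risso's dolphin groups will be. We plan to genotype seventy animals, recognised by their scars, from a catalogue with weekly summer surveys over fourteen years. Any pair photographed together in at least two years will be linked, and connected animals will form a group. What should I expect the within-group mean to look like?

My prediction depends on what fourteen years does to that definition. Every additional year offers a chance to join two sets, while no amount of later separation can undo a join. Groups made like this tend to grow with the length of observation, even if everyday company stays the same size.

If our dolphins associate with kin, lumping unrelated sets will add many unrelated pairs and pull the mean down. I could then report weak kin structure that was partly my own bookkeeping. Sperm whale units can be lumped this way through gradual merger or loose ties between matrilines, with too many cross-links for a single-bridge check to notice. I only suspect it in dolphins, and can't derive a number.

Before seeing genotypes, I'll make a network for each well-sampled year from daily half-weight indices. I'll borrow modularity of about 0.3 as a rough sign of subdivision, then count how often the subsets were together and apart. A lasting climb from separation to near-constant company means that I keep the original groups and note when they merged. Irregular reunions mean one group with named modules. I'll calculate relatedness both ways, which should show how much the answer depends on pooling.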